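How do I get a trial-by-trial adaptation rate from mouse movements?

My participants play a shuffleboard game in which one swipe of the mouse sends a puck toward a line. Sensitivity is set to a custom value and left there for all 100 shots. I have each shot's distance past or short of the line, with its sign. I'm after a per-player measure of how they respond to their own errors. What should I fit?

Best answer: Robustly regress the shot-to-shot change in error on current error, with an intercept, and flip the slope's sign. However, use only each player's steady-state shots. Early on, players are figuring out your sensitivity setting, and their long run of big misses would bias the rate downward.

To find the cutoff, get the robust mean error and its 95% confidence interval for the last 10 shots, then the last 11, and so on up to 100. Use the set whose interval is narrowest. Plot it first, because a player who never leveled off near zero still gets a cutoff.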